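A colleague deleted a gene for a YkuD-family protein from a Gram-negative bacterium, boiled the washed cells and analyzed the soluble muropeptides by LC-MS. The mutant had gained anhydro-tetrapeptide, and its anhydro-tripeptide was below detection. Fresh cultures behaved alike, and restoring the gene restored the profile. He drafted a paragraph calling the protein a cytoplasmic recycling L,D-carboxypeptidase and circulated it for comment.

The complete disappearance of tripeptide deserves a second look. Periplasmic L,D-transpeptidases create tripeptide stems in the wall, and turnover releases them, so a cell lacking only the recycling carboxypeptidase can still contain anhydro-tripeptide. Its absence suggests that the wall itself has changed. Replication and complementation tie the shift to the gene under either explanation, and boiling mixes periplasm with cytoplasm.

He should first reopen his files and extract the UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide signals. When cytoplasmic trimming fails, Mpl ligates the untrimmed peptide, so the former should become abundant while the latter falls. Losing a transpeptidase should cause no such buildup.

Next he should digest sacculi from both strains with muramidase. Missing 3-3 cross-links, tripeptide stems and glycine-exchanged stems would indicate a transpeptidase. Finally, he should delete the importer gene ampG in both strains and compare cells and supernatants. A difference that survives points to action before import.

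For now, his paragraph can say only that the gene affects the tetrapeptide-to-tripeptide balance of turnover products.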